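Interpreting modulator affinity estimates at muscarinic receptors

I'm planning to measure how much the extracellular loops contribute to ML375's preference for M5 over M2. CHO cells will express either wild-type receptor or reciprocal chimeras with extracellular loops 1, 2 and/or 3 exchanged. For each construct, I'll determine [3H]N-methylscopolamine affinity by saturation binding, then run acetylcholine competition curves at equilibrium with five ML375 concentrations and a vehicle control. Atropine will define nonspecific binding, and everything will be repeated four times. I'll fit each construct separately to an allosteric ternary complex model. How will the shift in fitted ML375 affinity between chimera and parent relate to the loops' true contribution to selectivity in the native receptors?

The shift should be a good estimate of how much the exchanged loops contribute to ML375's binding selectivity, particularly where the reciprocal swaps agree. Express it as a change in pKB and compare it with the gap between wild-type M5 and M2. If the loops account for the whole preference, exchanging all three should roughly exchange the affinities. If they contribute little, each chimera should stay near its parent.

It is natural to wonder whether swapping whole loops will change expression or the acetylcholine site enough to distort that comparison. Such changes may well occur, but they would have to leak into the fitted ML375 affinity, and your design separates them from it. You measure radioligand affinity for every construct, the vehicle curve supplies its acetylcholine affinity, and each separate fit has its own cooperativity terms. The resulting pKB describes ML375 binding to the unoccupied receptor. Expression changes the size of the signal without changing that constant, provided you keep ligand depletion low as usual. Signalling efficiency does not enter directly because you are measuring equilibrium binding.

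The reciprocal constructs also tell you how well the result carries over to the native receptors. A loss in M5 matched by a similar gain in M2 indicates a transferable contribution from the loops. An unequal pair means their effect depends on the surrounding receptor, and comparing single with combined swaps shows whether the loops act additively. A contribution can arise through direct contact or through receptor conformation, and either counts towards selectivity.

For example, if the wild types differ by 1.5 log units and a swap lowers M5's pKB by 0.5 while raising M2's by 0.5, those loops account for about a third of the difference in binding free energy.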